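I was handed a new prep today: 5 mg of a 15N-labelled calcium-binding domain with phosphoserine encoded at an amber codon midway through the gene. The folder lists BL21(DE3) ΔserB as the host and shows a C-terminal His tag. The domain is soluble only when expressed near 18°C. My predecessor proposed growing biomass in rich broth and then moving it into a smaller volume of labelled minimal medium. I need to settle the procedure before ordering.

When does a dense, cold labelling culture cause trouble with phosphoserine? It does so in hosts without release factor 1, such as the B95 derivatives. There, near-cognate tRNAs read the amber codon when incorporation falters, and most of a handsome full-length yield can lack phosphate. That would call for dilute growth in complete labelled medium and warm expression.

My host is BL21(DE3) ΔserB, which still has RF1. Failed incorporation will mostly end the chain, and those fragments will never acquire the C-terminal tag. The proposed procedure is sound, saves isotope and suits a domain that needs the cold, so I will follow it.

1. I will cotransform fresh cells and grow an overnight non-inducing starter, selecting for both plasmids.
2. I will build up biomass in rich medium at 37°C.
3. I will pellet the cells gently and resuspend them at high density in 15N minimal medium. The serB deletion makes them need serine, so I will include a labelled source of it.
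4. After letting them recover and cool, I will induce with IPTG and express overnight at 18°C.
5. I will purify on nickel resin, letting the untagged fragments wash through, and finish with gel filtration.
6. As with any phosphoprotein, I will confirm the mass and run a Phos-tag gel alongside the unmodified domain. The shifted intensity over the total of both bands gives the fraction phosphorylated.

Truncation will cost me some yield, so I will take a small unlabelled culture through these steps to size the order. The litres needed are 5 mg divided by the product of purified milligrams per litre, fraction phosphorylated and recovery from any extra cleanup. Then I can order the labelled ammonium chloride and supplement and book the cold shaker.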